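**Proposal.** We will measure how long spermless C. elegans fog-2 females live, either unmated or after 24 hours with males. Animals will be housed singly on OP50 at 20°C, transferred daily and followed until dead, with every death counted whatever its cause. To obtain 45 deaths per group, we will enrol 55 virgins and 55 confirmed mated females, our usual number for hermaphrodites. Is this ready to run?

**Review.** Mistaking offspring for mothers is the obvious worry, but daily transfer prevents it.

The group size comes from another kind of worm, and would mislead if these animals were excluded more often. In studies of old-age death, they can be: vulval rupture can take over half of virgins, and internal hatching half of briefly mated females, leaving 40–45%. Laboratories disagree, so such studies should check their own rates.

Here, however, every death counts. Both events may well occur, but a female that dies of either supplies a data point, so neither reduces the sample or distorts the quantity you want. Run it with 55 per group.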